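Gas chromatography with mass spectrometry is used to measure taxadiene, a drug precursor, in engineered leaves. An enzyme added to improve supply can instead raise a native compound with nearly the same retention time and major ions, producing a false increase in yield.

Liquid chromatography has a counterpart in the monitoring of microcystins from algal blooms. Isomers that differ only in which methyl group is missing emerge together and give the same routine fragments, so several are reported as one. Agreement on shared properties cannot establish identity.

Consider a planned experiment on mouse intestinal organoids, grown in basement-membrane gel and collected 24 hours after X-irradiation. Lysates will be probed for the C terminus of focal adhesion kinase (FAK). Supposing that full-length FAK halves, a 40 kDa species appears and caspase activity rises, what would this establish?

The new species is defined by two traits, neither necessarily exclusive to it, so a relative would be counted unnoticed. Mobility stands in for retention time, and antibody binding for the shared ions. Irradiation, like the added enzyme, may itself generate the relative, exaggerating proteolysis.

The result would establish only three concurrent changes. In fibroblasts, genotoxic stress induces transcription of FAK-related non-kinase (FRNK), a 40 kDa copy of FAK's C-terminal region, while FAK is lost separately. Whether organoids do so must be tested.

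Before seeking cleavage sites, irradiate organoids in which deletion of an upstream exon removes FAK but leaves FRNK's transcription unit. A band arising there is not a FAK fragment. If it is FRNK, deleting the FRNK-specific noncoding region should abolish it while preserving FAK expression.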